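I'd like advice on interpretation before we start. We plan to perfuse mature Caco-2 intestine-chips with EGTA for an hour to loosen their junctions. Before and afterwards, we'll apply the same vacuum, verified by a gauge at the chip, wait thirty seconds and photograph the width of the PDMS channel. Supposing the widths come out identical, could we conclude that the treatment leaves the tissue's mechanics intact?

Your gauge takes care of pump drift, the obvious objection. My difficulty is that you measure two joined materials only after they stop moving. The stiffer one then dominates, and any resistance that the softer one offers to motion has vanished. PDMS will set your width, so healthy and badly damaged tissue could look identical, and you could wrongly call EGTA mechanically harmless.

Recovery speed may separate them. Epithelium invisible in static stretch can extend the recoil time constant from around 0.7 s to 1.0 s, probably by adding damping, and junction damage can shorten it again. Not every lab finds this, so test it on your chips.

Release a steady 10% stretch abruptly, record at least five seconds at ten or more frames per second, and fit the exponential decay. Do this before and after EGTA, alongside untreated chips. Finally, trypsinize for an hour, confirm that the cells are gone, and remeasure through the same tubing. A fall toward that baseline, exceeding scatter and matched by junction imaging, would support a loss of integrity.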